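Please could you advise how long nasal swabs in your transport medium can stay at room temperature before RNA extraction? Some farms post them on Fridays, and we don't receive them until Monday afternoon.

Friday to Monday is usually workable for PCR, but the limit depends on which medium you have, so check the label or send us the product name. Inactivating, RNA-stabilising media generally allow at least a week at room temperature. Standard viral transport medium is best refrigerated and processed within 72 hours, with typically no more than 48 hours at room temperature. After a warm weekend, strong positives should still be detected, but weak ones may be missed.

With standard medium, ask farms to sample and post Monday to Wednesday with ice packs, or refrigerate Friday swabs for next-day dispatch on Monday. Otherwise, switch them to a stabilising medium, provided you don't need virus isolation.

Extract delayed swabs on arrival, note the delay on negative reports, and resample if clinical suspicion remains.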